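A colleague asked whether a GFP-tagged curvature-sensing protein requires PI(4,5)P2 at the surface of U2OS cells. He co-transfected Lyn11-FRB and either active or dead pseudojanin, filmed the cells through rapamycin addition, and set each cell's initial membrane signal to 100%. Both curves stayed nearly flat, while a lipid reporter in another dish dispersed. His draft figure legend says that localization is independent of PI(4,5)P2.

Comparing normalized active and dead curves is standard, but it conceals any protein that Lyn11-FRB displaced before filming, since both groups contain the anchor and both start at 100%. How often this happens is unknown, so he should check.

He should compare unnormalized L = 100 × M/(M + C), using mean membrane and cytosolic intensities, with and without anchor at matched expression. Free GFP supplies the floor. He should also omit the anchor and express constitutively active 5-phosphatase IV for roughly 14 hours, alongside inactive-enzyme and protein-only controls. Loss with active enzyme alone would support lipid dependence and overturn his legend.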